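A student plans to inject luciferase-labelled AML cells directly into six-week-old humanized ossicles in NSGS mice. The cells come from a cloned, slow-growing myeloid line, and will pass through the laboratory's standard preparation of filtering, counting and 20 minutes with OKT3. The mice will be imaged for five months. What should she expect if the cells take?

The plan resembles a risky arrangement, in which cells marked for elimination are deposited where the host probably removes them poorly. Trouble requires passengers capable of multiplying there. Unsorted patient AML supplies them: its T cells can survive OKT3 after local injection and cause graft-versus-host disease ahead of a slow leukemia. Results vary by laboratory, so users of patient material should check CD3 and prefer a vein.

A cloned myeloid line, however, contains no T cells, and the OKT3 has nothing to do. She should expect a rising signal in the injected ossicles, possibly followed by spread, without graft-versus-host disease. She can inject directly, with ordinary imaging and welfare monitoring.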